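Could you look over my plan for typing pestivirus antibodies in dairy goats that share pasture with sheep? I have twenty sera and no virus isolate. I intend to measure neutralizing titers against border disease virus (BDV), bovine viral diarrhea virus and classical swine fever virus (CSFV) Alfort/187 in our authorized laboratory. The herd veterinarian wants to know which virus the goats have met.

Most people would run those three and name the winner. However, sheep infected with the CSFV-related Italian ovine pestivirus generally neutralize genotype 1 CSFV, including Alfort/187, less well than BDV, while neutralizing genotype 2 strongly. Your panel would tend to mislabel them as BDV cases. That is known for pregnant ewes about six weeks after experimental infection, so applying it to goats is an extrapolation. Add genotype 2 Diepholz, and ideally the ovine virus, from the outset. This won't reliably separate that virus from CSFV, so refer CSFV-like results to the veterinary authority.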